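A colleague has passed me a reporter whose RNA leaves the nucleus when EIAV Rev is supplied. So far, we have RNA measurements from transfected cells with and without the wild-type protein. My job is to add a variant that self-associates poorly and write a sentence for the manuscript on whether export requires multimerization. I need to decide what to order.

Whatever I order has to get to the RNA. That excludes unmodified L95D, whose nuclear localization is disrupted together with its self-association. It would give me a dead reporter whichever answer was true.

With one construct, I have a choice. L95D carrying a C-terminal SV40 nuclear localization signal is the tougher test of whether multimerization is dispensable, though incomplete rescue makes small losses hard to read. E109K localizes normally and gives a cleaner explanation for a defect, but is mild enough to miss one. I'll take the fusion.

Staining will tell me whether it reaches the nucleus, and proximity ligation between differently tagged copies whether it still associates poorly. Across several doses, I'll compare total, nuclear and cytoplasmic RNA with wild type and no Rev. A short control should keep working, a long control should falter, and a reporter loss well beyond the short control's would support dependence.

My sentence must name the transcript and its length, retained introns included, because longer RNAs tend to need multimerization more.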